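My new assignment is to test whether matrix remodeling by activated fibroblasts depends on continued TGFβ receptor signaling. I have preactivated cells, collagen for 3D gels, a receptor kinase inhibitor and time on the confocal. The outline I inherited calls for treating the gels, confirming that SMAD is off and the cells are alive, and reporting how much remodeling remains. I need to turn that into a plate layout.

The layout must titrate the drug against remodeling itself and include drug-only wells. These inhibitors can give a U-shaped response. LY2109761 can suppress remodeling around 2 µM but induce it through MEK–ERK at 20 µM, with SMAD off and cells alive. One generous dose could pass both planned checks and still make the receptor look unnecessary.

1. I will first confirm that TGFβ in the gel increases remodeling, since lingering activation markers do not guarantee activity. I can average confocal reflection through the stack at 72 hours, in a fixed, cell-free region between clusters 900 µm apart.

2. I will add 0.25, 0.74, 2.2, 6.7 or 20 µM inhibitor 90 minutes before TGFβ, with equal DMSO, at most 0.2%. If space is short, I will use about 2 and 5 µM. I cannot assume 10 µM is safe.

3. I will also give the drug without TGFβ, above all at the highest dose. Any remodeling beyond vehicle there comes from the drug.

4. I will compute inhibition as (T − D)/(T − C), where T is TGFβ alone, D is TGFβ with drug and C is vehicle. I will read each point, because a monotonic fit would conceal a rebound.

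5. I will measure SMAD activity, death and phospho-ERK over total ERK, then pick the lowest dose that shuts down SMAD and remodeling without raising ERK or killing cells.

6. If a high dose leaves remodeling intact, I will lower it first, then try a nontoxic dose of the MEK inhibitor PD0325901. MEK or ROCK blockade also stops TGFβ-driven remodeling, so only steps 2 and 3 identify the cause.

The evidence comes from one dermal culture system, with ERK measured in 2D and the presumed off-target unidentified. I will retitrate whenever the cells, compound or feeding schedule change.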